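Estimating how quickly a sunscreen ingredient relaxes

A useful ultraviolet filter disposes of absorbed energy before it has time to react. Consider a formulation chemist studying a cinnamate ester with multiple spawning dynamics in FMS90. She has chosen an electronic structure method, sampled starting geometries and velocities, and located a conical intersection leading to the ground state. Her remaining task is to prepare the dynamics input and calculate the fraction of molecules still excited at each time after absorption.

Every population curve from FMS90 depends on a single overlap threshold, omax, that acts as both a floor and a ceiling. A proposed child function must have an absolute overlap above omax with its parent at the spawning point. Once propagated backward to the start of spawning mode, it must have an absolute overlap below omax with existing functions.

The familiar practice of pushing a threshold toward its limit therefore fails. A setting of 0.9 turns children away for differing from their parents, while 0.1 turns them away as duplicates. Either can make a filter appear to hold its energy too long, with no warning from norm or energy conservation.

Begin by selecting omax in the interval 0.4–0.6, and take the reported curve from that calculation. Next, propagate the same initial conditions at both ends of the interval. Where the curves separate, tally the successful spawns and assign each failure to the floor or the ceiling. Readers able to modify the program can adjust the two independently. Slower relaxation at extreme settings should be regarded as a likely artifact and excluded from uncertainty estimates.

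The coupling threshold, csthresh, deserves particular effort because its influence can be larger still. Plot the magnitude of the nonadiabatic coupling along several exploratory runs made with a low threshold, then place csthresh at the foot of the peaks. Here ordinary convergence reasoning holds, and lower values approach a limit.

Finally, hold poptospawn at or below 0.01, since values beyond roughly 0.1 can strand population in the excited state. Use the standard optimized Gaussian widths. The time step, regularization threshold and overlap screening threshold have little influence near their defaults.

The suggested interval has limited empirical support and may not carry over to programs with two separate overlap thresholds. Agreement within it shows numerical stability only. Where feasible, judge accuracy against exact quantum dynamics.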